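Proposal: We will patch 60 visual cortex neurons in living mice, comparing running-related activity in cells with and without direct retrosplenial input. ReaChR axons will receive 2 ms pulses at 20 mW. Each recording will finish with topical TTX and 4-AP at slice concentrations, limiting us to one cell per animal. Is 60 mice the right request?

Review: That number depends on an assay working unchanged in new surroundings. Drug access and the need for a restoring agent can both shift between excised and intact tissue. Here dilute TTX might leave relay neurons active, contaminating your connected group however many mice you use.

In motor cortex in vivo, comparable light evokes direct EPSPs in TTX without any 4-AP, while indirect ones drop out. This departure from slices is unexplained, so confirm it for your pathway. Budget first for about 15 calibration cells, measuring latency before applying 1 mM TTX alone, verifying spike block, and retesting. Surviving responses should be those that began within about 5 ms. If the separation is clean, classify the remainder by latency under identical light, allowing several drug-free cells per mouse. Reserve the full 60 animals for substantial overlap, which would mean continuing with TTX.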